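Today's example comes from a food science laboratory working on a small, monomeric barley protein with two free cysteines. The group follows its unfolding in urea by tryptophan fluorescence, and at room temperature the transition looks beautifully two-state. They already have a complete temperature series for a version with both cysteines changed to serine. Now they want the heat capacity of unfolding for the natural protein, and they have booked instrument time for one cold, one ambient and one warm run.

What could those three runs tell you about whether the model is right? Nothing, because a three-parameter curve will pass through them all.

And the model can fail in the cold. In wild-type E. coli RNase H, apparent stability goes flat below 15°C where it should be dropping. That hinges on one cysteine, even with reductant present, while the cysteine-free protein behaves normally. Put such a point into a three-temperature fit and you can lose about a quarter of ΔCp. So our serine mutant cannot vouch for its parent.

Start, then, with the natural protein. Run replicates at five or more temperatures, and add colder melts as tests.

Give the cold tubes at least a night to equilibrate. If the warm ones aggregate, incubate more briefly, and make sure two incubation times give midpoints within about 0.1 M.

Now fit, leaving the coldest points aside: ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Work in kelvin. Ts is where the protein is most stable, and ΔHs is its unfolding enthalpy there.

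Here is the step to remember. Extend that curve into the cold and see where your test points land. Do they miss systematically, by more than the replicates and the prediction can explain? Then fit only above that range and report what you removed. With a plateau, you will see ΔCp grow and then hold as the cutoff moves up. If the points land on the curve, keep them, because they are very informative.

You may add the melting temperature as a zero of ΔG, but only if heating is reversible, say with 80% of the CD signal returning. Finish by bootstrapping the replicates at each temperature. That measures noise alone, so show residuals and cutoff sensitivity too.

Will barley show a plateau? We don't know. The evidence comes from one protein, has no established mechanism, and doesn't demonstrate any real gain in stability. Neither the direction, the threshold nor the role of cysteine need carry over, which is why you test.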